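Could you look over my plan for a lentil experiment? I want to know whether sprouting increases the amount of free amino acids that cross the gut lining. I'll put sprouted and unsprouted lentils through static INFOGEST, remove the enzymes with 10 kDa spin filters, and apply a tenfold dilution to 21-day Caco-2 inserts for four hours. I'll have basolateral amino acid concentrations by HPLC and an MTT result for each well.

Switch to 3 kDa filters, keeping the 1:10 dilution. At that dilution, 10 kDa filtrates lower transepithelial electrical resistance (TEER) within 2–4 hours, usually with acceptable MTT, so leaked amino acids could count as absorbed. Measure your amino acids before and after filtration to confirm recovery. Read TEER at 0, 2 and 4 hours, dividing later readings by the well's baseline and then by the same ratio for medium-only wells. Labs' results differ and some foods still fail, so test both lentil preparations on your cells. Compare transport only when both TEER values and viability reach 80% of control.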